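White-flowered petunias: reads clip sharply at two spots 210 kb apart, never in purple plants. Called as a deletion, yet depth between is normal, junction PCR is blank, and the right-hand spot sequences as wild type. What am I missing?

My best bet is an insertion at the left-hand spot, either a transposon or other sequence missing from the reference. Its reads align to a similar repeat 210 kb away and clip where the match ends, so the caller infers a deletion. A few dozen matching bases can be enough. That would explain both the normal depth and the sharp, white-only clipping at an intact site.

Check whether the right-hand spot marks the edge of a repeat, then amplify across the left-hand spot with unique flanking primers, using a long-range polymerase and a purple control.

- A larger product in white plants indicates an insertion, so sequence it. Petunia's dTph1 adds only about 300 bases and creates an 8 base target duplication.
- If the insert matches unique sequence from the right-hand spot, you have a copied segment instead, and that stretch should show extra depth.
- If only purple amplifies, the insert may be too long. Pair each flanking primer with one designed from the clipped sequence, then fall back on inverse PCR or long reads.

Then splice the insert into the reference and remap. Both clusters should vanish in white plants. If one persists, suspect an assembly error or another variant.

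An inversion is unlikely because it should disrupt both spots. Look for a pigment gene or regulator at the left-hand site, and check that the insertion segregates with colour. Purple spots or sectors on white petals would be a good sign of an active element excising.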